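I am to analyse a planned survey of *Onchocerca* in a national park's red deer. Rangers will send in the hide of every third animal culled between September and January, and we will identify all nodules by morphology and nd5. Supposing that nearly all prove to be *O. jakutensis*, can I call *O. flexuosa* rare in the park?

Rangers favouring lumpy animals would be the standard objection, but taking every third deer answers it. There is a second selection, though, within each animal: I see only what stays attached to the piece collected. If attachment varies by type, the proportions shift. Protein fished out with an antibody can likewise look more fully coated in sugars than the whole batch, possibly because poorly coated molecules misfold and bind weakly.

My hides will retain *O. jakutensis* nodules, whereas *O. flexuosa* tends to stay on the carcass, in the back-muscle fascia. I would expect that result even with *O. flexuosa* abundant.

So no. I can give the proportion of deer with confirmed *O. jakutensis*, but must describe *O. flexuosa* as inadequately sampled and possibly common. To compare the species, I will ask for each hide's carcass to be searched too, before trimming, from shoulder blades to sacrum and across the thighs.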